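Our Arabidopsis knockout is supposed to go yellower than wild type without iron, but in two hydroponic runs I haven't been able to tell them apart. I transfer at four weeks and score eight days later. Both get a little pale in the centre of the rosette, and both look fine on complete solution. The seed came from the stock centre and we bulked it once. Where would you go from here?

I'd withdraw iron earlier and genotype the plants while that run gets going. Four-week-old rosettes have reserves, and with wild type only slightly pale, your treatment is probably too mild to separate them.

1. Strengthen the deficiency first. Grow on modest iron, about 10 to 20 micromolar Fe-EDTA, transfer at two to three weeks, and follow them for fourteen days. Rinse the roots and containers thoroughly, minimise carryover in plugs, and check that your micronutrients are iron-free. Renew twice weekly, since phosphate depletion can mask chlorosis.
2. Check for crowding. Allow at least 100 mL per plant, equal for both genotypes, and keep manganese, zinc and sulphate at normal strength. Iron-starved roots take up extra manganese and zinc, which appear to worsen yellowing, so crowded plants with less of both can stay greener. The effect may differ in your setup, so try a few at 400 mL each.
3. Confirm the line. Stock centre seed is often segregating, so your bulk may contain wild types and heterozygotes. Assuming it is a T-DNA line, test about twelve plants with gene-specific and border primers, and collect seed from individual homozygotes. Check the transcript by RT-PCR too, since promoter and intron insertions can leave gene function intact.
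4. Match the original conditions. Check the allele, the wild-type background and how deficiency was imposed. Some mutants, such as those affecting coumarin secretion, show their phenotype best when iron is present but poorly available at high pH. Uptake mutants can also separate better on low iron than on none.

The quickest test of the phenotype is on plates. Germinate both genotypes on half-strength MS for five days, then move them side by side onto complete medium, medium with no added iron, and iron-free medium with 100 micromolar ferrozine to bind traces from the agar. Score over the following week. Include a known sensitive mutant such as irt1 if you can borrow one.

Measure chlorophyll rather than judging by eye, using pooled seedling shoots or the youngest leaves of eight to ten hydroponic plants per group. Sample at several times, as both genotypes may eventually become equally yellow.

If confirmed knockouts still match a clearly chlorotic wild type, request the authors' seed or try a second allele before investing more in this line.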